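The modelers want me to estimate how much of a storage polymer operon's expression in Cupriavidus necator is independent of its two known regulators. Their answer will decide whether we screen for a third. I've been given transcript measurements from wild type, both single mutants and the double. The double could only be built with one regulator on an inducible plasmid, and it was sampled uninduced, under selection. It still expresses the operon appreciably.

That leftover expression might just reflect plasmid leak, so I can't justify a screen yet. Nobody has shown that the finished strain needs its plasmid. I'll passage it without drug or inducer, pick early drug-sensitive colonies and check them by PCR. Next I'll sequence the ancestor and the strain before and after curing, testing stray mutations by restoration and by separate disruption. The modelers' fraction will be null expression divided by wild-type expression, both measured in plain medium. If no healthy, unsuppressed null emerges, I'll measure residual regulator and label the estimate as coming from depletion.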